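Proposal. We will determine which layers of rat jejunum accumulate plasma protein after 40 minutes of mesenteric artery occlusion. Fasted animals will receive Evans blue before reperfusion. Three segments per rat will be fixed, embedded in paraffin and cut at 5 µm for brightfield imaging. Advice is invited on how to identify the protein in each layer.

Review. The tracer is one usually judged in bulk, whereas the localisation will be done in thin, solvent-treated tissue. Visible colour may not survive that transition, possibly through reduced optical depth or leaching.

In post-ischemic rat kidney, such sections can show blue only in blood that arrived after injection, although the organ is dark and leaked albumin widespread. I can only suspect the same of intestine, but it would make flooded villi appear unaffected.

I recommend albumin immunohistochemistry for the map, with the dye reserved for gross leak and, provisionally, for tracing reflow. Titrate the antibody from 1:1000 on sham jejunum, quench endogenous peroxidase, and include no-primary controls from injured bowel. Photograph the first segments fresh, then compare adjacent unstained and immunostained sections. Normal jejunum holds some interstitial albumin, so only extravascular staining above the sham baseline, without matching blue, would confirm that the dye under-reports here. Score each layer on antibody staining outside vessels, relative to the same layer in shams.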